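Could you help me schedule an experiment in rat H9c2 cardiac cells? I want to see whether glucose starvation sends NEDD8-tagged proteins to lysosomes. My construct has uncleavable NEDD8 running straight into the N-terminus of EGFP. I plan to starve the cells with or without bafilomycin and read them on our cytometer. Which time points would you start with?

Before choosing times, add an eight-residue linker after NEDD8. Your present design barely fluoresces in mammalian cells, so bafilomycin could stabilize it unnoticed. The fix has only narrow support, so test it in H9c2. Give 10 µM MLN7243 for two to three hours, then divide the increase in mean fluorescence by the increase in band intensity on an unsaturated GFP blot. Run a reliably fluorescent, destabilized GFP alongside, and redesign if yours is severalfold dimmer. Then use a cycloheximide chase to confirm fast turnover and set your times. Blot any negative bafilomycin result.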